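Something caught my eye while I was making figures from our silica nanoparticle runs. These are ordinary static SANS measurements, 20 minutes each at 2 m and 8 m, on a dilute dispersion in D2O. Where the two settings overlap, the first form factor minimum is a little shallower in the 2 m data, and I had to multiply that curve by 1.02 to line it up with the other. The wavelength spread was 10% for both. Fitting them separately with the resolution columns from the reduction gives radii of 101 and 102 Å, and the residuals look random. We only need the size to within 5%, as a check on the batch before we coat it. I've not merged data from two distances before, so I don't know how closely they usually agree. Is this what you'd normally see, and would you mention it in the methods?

Yes, that's entirely normal, and your batch passes the size check if about 101 Å is what you were after. The radii agree to 1%, well inside the 5% you need.

The minimum is shallower at 2 m because the angular resolution is poorer there at the same Q, even with the same wavelength spread. Your fits already account for that through the resolution columns. A 2% scale difference is also good agreement, as a few percent between settings is routine and doesn't affect the radius.

For the figure, plot the scaled curves with different symbols rather than averaging the overlap, since their resolutions differ. One sentence in the methods is enough: "Data collected at 2 m and 8 m were fitted separately with instrumental resolution included, giving radii of 101 and 102 Å, and the 2 m data were scaled by 1.02 for display." You can go ahead with the coating.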